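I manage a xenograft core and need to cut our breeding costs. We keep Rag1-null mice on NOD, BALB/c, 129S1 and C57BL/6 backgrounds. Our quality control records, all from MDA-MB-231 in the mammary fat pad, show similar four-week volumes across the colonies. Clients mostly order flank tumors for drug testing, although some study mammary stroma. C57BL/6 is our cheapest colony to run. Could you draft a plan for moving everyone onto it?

Consolidating on those records could leave most clients with a poor host. The records concern tumor size in the fat pad at one dose and time. Strains that match there can differ subcutaneously, where NOD tends to support the largest tumors of this line and C57BL/6 the smallest. Flank data alone would also be insufficient, since a host stromal gene can matter detectably only in the fat pad. Keep the colonies until you have done the following.

1. Pilot both sites with the lines clients use most, and use the timing and variance to set group sizes. The evidence for hidden strain differences rests on one line, with sex and surgery not fully separated from site, so your own check matters.

2. Randomize mice within each strain to subcutaneous flank or fourth fat pad. This is the essential step. If money is short, drop 129S1 and retain both sites.

3. Use age-matched females and a common cell preparation. Begin with 2.5 million cells in 100 µL of phosphate-buffered saline. Leave out Matrigel unless engraftment needs it, as it might obscure stromal differences.

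4. Measure for four weeks, taking volume as length × width²/2. Compare sites near day 21, adjusted by the pilot, because ulceration and necrosis develop above roughly 500 mm³.

5. Fit log volume to strain, site, time and their interactions, with mouse as a random effect. Test the strain-by-site interaction itself, since significance at only one site does not establish it. Report strain ratios and confidence intervals separately by site.

6. Check NOD against C57BL/6 in the flank with MDA-MB-231. If they do not separate, examine precision and technique before trusting other nulls.

7. Choose hosts for each service from data at that service's site. Retire a colony only when the intervals exclude a loss of growth that would matter to its users.

For now, budget to keep NOD as your starting choice for flank work.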